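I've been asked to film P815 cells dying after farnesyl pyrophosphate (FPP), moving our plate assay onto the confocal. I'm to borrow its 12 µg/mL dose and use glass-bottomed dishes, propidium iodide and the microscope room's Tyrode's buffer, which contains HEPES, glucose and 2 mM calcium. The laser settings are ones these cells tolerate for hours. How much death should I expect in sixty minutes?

Phototoxicity is the standard concern, but these settings are already known to be gentle. What I notice is that a dose is being carried into a liquid containing something it can precipitate with. A concentration only transfers between methods if a similar share of it stays available.

Here FPP would land directly in calcium, which it needs for killing but which can also bring it out of solution. I expect little or no death, and could waste days blaming the optics. These cells need about 30–60 µg/mL in Tyrode's. The 9–12 µg/mL range belongs to saline with calcium added late, probably because more lipid reaches the cells, although other buffer differences may contribute.

To keep the low dose, I must let FPP reach the cells before calcium does. I'll wash twice in calcium-free PBS, mount in 0.9% NaCl with dye, and recheck the dose in these dishes, including a calcium-first saline dish for comparison. Each filming dish gets FPP for 10 minutes, during which nuclei should stay dark. Then I'll mix in CaCl₂ to 2 mM and call that time zero.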